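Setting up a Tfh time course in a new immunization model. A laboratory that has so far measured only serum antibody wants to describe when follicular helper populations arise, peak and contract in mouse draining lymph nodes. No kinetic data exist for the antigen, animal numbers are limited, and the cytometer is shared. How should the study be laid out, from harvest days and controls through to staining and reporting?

I would run a small pilot to locate the peak, then spend the remaining animals around it. Start with three mice each on days 4, 7, 10, 14 and 28. With protein in adjuvant, Tfh cells usually emerge by days 3 to 4, peak around days 7 to 10 and contract over several weeks, although depot adjuvants prolong this.

- Size the main study from the pilot variance, typically five or six mice per point, matched for age and sex and randomized across cages.
- Stagger immunizations so that harvests share one or two cytometer bookings, with every group represented in each.
- Include naive mice, plus adjuvant-only controls near the peak. Keep the injection site and harvested nodes constant, and save serum.
- Stain fresh cells for viability, CD3, CD4, B220, CD44, CXCR5, PD-1, Fas and GL7, then Bcl6 and Foxp3 using a transcription factor kit. Fixed samples can be run the next day.
- Gate Tfh as CXCR5+ PD-1+ among CD44hi Foxp3-negative CD4 T cells, using naive cells to set boundaries, then split into fixed intermediate and high gates.
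- Call the high gate GC-Tfh only when germinal centers are present and its Bcl6 intensity clearly exceeds the intermediate gate's. Cells can reach it earlier with only intermediate Bcl6, which would date GC-Tfh onset too soon. This may vary by model, so check in your pilot.

Report frequencies and absolute numbers per node, since changing node size can hide expansion. Show individual mice, your gating and Bcl6 intensity per gate, and plot germinal center B cells and titers alongside, which helps link total Tfh counts to the antigen-specific response.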